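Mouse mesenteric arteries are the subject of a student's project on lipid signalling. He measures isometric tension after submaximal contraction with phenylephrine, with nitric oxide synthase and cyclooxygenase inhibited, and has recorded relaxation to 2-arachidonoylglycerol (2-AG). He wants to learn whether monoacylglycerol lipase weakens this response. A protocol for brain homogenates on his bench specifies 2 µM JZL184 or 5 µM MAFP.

**Why might those concentrations mislead him?**

A homogenate has no tone to lose. In rat mesenteric arteries, JZL184 above 300 nM and MAFP above 30 nM can cause relaxation themselves, mimicking potentiation or leaving little contraction to measure. Those limits are weakly documented, and mouse vessels may differ.

**How should he choose his own?**

He should begin with 300 nM JZL184 or 30 nM MAFP for 40 minutes, which is enough to enhance the response in rat vessels because covalent inhibition builds over time. He must first compare each inhibitor alone against vehicle in contracted mouse segments, for as long as a curve lasts. Lost tone calls for less inhibitor, since additional phenylephrine leaves the confound in place.

**How does he then judge the enzyme's role?**

He adds 2-AG cumulatively from 1 nM to 10 µM and calculates 100 × (contracted tension − current tension)/(contracted tension − baseline tension). Both inhibitors should increase pEC50, or curve area if there is no plateau. A negative result needs longer incubation or verified inhibition before he interprets it.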